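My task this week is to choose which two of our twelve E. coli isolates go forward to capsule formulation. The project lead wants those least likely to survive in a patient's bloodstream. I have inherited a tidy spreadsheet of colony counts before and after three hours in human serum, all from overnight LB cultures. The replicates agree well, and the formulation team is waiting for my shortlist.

I should retest the isolates after growth in M9 glucose, alongside LB, before choosing any. An isolate that dies in serum after LB can multiply after minimal medium, and because the effect varies by strain, my ranking could change completely. I will divide final by starting counts and rank each isolate on its worst case, meaning its highest ratio. Limited mouse evidence suggests that gut-grown cells behave like minimal-medium cultures. If we can get feces from mice colonized with each finalist, I will confirm my choices on those bacteria without regrowing them.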